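A hasty reader might decide that proofreading helps an enzyme attach isoleucine to transfer RNA quickly, since a standard proofreading mutant can work severalfold more slowly. But that mutation can slow the attachment step itself, at a distant site, for unknown reasons. A mutant named for one defect may have others.

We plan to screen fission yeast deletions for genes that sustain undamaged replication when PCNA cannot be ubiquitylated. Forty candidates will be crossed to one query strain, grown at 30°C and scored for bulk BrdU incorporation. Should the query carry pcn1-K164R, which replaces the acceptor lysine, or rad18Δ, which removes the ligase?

Like the proofreading mutation, K164R alters a protein whose main job sets the rate being measured. It can slow bulk replication, which stays nearly normal in rad18Δ, and lower DNA-bound Polε, which neither rad18Δ nor loss of the SUMO ligase Pli1 does. It is probably a partly defective PCNA, so some hits could reflect a weak clamp and have nothing to do with ubiquitin. Results vary between labs, so begin with a pilot.

1. Compare wild type, rad18Δ, K164R and the double mutant, scoring S-phase entry separately from progression.
2. Use rad18Δ as the query. Expect its own defects to be subtle: lagging late regions, less loaded PCNA and more single-stranded gaps.
3. Retest each hit with K164R and with both mutations.
4. Credit PCNA ubiquitylation only when both single mutants share the interaction and the double is no worse.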